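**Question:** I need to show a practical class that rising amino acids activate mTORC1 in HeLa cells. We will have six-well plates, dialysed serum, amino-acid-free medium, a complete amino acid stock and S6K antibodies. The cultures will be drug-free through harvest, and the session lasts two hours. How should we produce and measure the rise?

**Best answer:** Amino acids carried in by serum are the usual worry, but yours is dialysed.

What I would ask of any imposed stimulus is whether delivering it disturbs a second process feeding the same signal, since the two effects would be counted as one. That risk arises when people raise amino acids with cycloheximide. It also prevents replacement of NPRL2, an unstable part of the GATOR1 complex that restrains mTORC1, and so may inflate the response. This requires a translation inhibitor, and your cultures receive no drugs. Conventional starvation and refeeding can be read at face value.

Starve for 50 minutes, then add warm, pH-neutral amino acids, including glutamine, to normal medium concentrations. Keep serum and glucose unchanged. Lyse after 10 minutes alongside mock-treated starved wells, freeze the lysates for blotting after the session, and then have the students report the increase in phospho-T389 over total S6K as the amino acid response.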